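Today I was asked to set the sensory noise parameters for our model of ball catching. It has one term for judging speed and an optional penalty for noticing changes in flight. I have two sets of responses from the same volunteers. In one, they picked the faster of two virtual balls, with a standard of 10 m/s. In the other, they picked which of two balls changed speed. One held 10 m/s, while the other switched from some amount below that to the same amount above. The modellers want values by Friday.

The penalty depends on how I score that switch. Volunteers could answer by comparing final speeds, which differ by only half the jump, so I need (v_end − 10)/10 beside the ordinary (v_test − 10)/10, at equal accuracy. Using the whole jump would make equally sensitive people look about 1.4 to 2 times worse, and dividing by the launch speed would exaggerate that. Every simulated catch would inherit the error. I'll include a penalty only if the rescored change threshold reliably exceeds the ordinary one.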